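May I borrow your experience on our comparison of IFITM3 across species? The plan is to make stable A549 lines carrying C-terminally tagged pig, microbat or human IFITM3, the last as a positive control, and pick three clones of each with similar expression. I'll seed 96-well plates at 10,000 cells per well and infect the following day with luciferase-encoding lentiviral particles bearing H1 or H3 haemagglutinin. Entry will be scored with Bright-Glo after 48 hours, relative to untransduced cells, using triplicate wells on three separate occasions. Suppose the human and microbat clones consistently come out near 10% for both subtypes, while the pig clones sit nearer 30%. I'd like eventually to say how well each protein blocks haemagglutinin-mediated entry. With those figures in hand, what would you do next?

Let's draw what lies between particle and light: haemagglutinin-driven fusion, reverse transcription, integration and luciferase expression. Pseudotype assays treat the last three as constant between cell lines. That assumption is well founded for human IFITM3 in human cells, and we are extending it to pig and bat proteins.

Could they be hindering the carrier or reporter instead? To explain our figures, they would have to remove 70 to 90% of the signal after entry. IFITM3 acts mainly on fusion at endosomal membranes, and its other prominent effect on lentiviruses arises in producer cells, whereas ours is in the targets. With the same A549 background and three agreeing clones per protein, a large downstream effect or clonal quirk is unlikely. Still, H1 and H3 share both a core and an entry route, so their agreement doesn't test this, and one extra envelope would.

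We also rely on the tag to tell us that expression is similar. The C-terminus of IFITM3 can face the endosomal lumen, where tags can be degraded, so proteins that traffic differently may give equal signals from unequal amounts. That wouldn't create restriction, but a modest difference in dose could contribute to the gap between 10% and 30% remaining.

So we can provisionally read all three as restricting haemagglutinin-mediated entry, by about tenfold for human and microbat and threefold for pig in these lines. Next we run the same luciferase core bearing amphotropic murine leukaemia virus envelope, which is largely insensitive to IFITM3, with an empty-vector line alongside and inputs in the linear range. We expect values near 100%, which would confirm the entry reading. Before calling the pig protein intrinsically weaker, we compare localisation and restriction across a range of expression, ideally with an N-terminal tag as a cross-check.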